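A worm geneticist would naturally assume that a true suppressor of a heat-sensitive lethal mutation will still work when recreated in a clean strain. Yet it can barely rescue at the original temperature, possibly for lack of helper variants, while rescuing clearly at a slightly lower one.

My other reading concerns electron microscopy of bacteria in liquid. Gold labelling displays cells well, but vesicles probably take up too little metal, so without counterstaining even a prolific shedder seems to release few. Both readouts have a floor, under which something real passes for nothing.

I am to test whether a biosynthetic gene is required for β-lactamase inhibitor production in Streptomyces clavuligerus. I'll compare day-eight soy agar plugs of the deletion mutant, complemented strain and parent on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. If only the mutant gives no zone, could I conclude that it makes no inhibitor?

I'd be judging a weakened system under conditions suited to the intact one, where reduced function can pass for lost function. Residual inhibitor would be like the partial suppressor, and my parent strain like those reassuringly clear cells. The lawn can probably survive partial enzyme inhibition at this dose, so I might call a merely helpful gene essential. Whereas the worms need gentler conditions, my signal is failed growth, so the lawn needs harsher ones.

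I couldn't draw that conclusion, then. Weak activity can escape detection at 6 µg/mL and emerge at 60, and neither strong control tests for this. I'll compare all three strains at 0, 6 and 60 µg/mL, checking lawn confluence and sterile plugs. A mutant zone only at 60 would suggest residual inhibitor, to be confirmed with nitrocefin, with HPLC to establish whether it is clavulanic acid. If all plates are blank around the mutant, I'll write "not detected" and state the conditions.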